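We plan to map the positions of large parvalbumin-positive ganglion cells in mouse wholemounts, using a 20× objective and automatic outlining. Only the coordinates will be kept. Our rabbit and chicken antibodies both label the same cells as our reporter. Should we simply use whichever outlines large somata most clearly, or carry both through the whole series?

Choosing a stain by how strongly it shows one cell type can be risky, because signal needn't track protein content across types. These very cells can be faint with one parvalbumin antibody and vivid with another, and the reason hasn't been found. If you were comparing expression, picking the more vivid would be unjustified.

But you are keeping coordinates. Your antibodies may well disagree about intensity, yet they mark the same cells, and a soma sits in the same place whether its parvalbumin is overstated or understated. Carrying both would add work without changing the map.

Take your first option. Use the antibody with the cleanest outlines, apply your size criterion, and export the centroids.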